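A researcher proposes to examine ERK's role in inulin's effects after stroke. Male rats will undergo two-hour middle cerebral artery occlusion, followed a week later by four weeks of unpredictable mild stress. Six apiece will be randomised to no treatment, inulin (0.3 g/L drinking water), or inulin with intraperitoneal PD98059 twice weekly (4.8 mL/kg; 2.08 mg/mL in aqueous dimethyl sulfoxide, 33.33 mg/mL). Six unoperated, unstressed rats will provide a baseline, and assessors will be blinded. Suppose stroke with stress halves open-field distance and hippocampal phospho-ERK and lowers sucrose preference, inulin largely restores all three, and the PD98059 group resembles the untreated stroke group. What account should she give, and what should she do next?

Suppose we wrongly credited ERK, and let's trace how. Only the inhibitor group is injected, so solvent or handling could be responsible. But the solvent is about 3% dimethyl sulfoxide, or 160 mg/kg, given twice weekly to rats already undergoing chronic stress. That is unlikely to erase a near-twofold recovery in both locomotion and phospho-ERK.

Next, the nominal PD98059 dose is 10 mg/kg, but it dissolves poorly in so watery a vehicle, so we should check for precipitate. Underdosing would tend to leave inulin's benefit intact, however, whereas we see reversal with reduced hippocampal phospho-ERK.

Finally, PD98059 might worsen behaviour independently, merely offsetting inulin. Landing at untreated levels on all three measures fits blockade more simply, but these groups cannot exclude subtraction.

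She should report that inulin improved locomotion and sucrose preference and that PD98059 prevented this, supporting a role for MEK–ERK signalling without proving mediation or locating it in the hippocampus. Next she should cross inulin with inhibitor in stressed stroke rats, giving vehicle injections to the others. If ERK carries the benefit, inulin's advantage should shrink under PD98059. If the inhibitor lowers both groups equally, the effects are independent.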